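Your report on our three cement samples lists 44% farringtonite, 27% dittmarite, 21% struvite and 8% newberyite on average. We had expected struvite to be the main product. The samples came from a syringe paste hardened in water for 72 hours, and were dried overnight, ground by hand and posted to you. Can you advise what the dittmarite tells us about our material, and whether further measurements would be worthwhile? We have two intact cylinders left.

Dittmarite is the monohydrate counterpart of struvite, so your cement did react to form magnesium ammonium phosphate. It either formed during setting or came from struvite during drying. If the samples were dried in an oven, particularly at around 50 °C or above, drying is our first suspect. If they were dried at room temperature, it probably formed during setting, as can happen when a water-free paste reacts faster than water enters. In glycerol pastes, finely milled powder favours this even in small specimens, probably by restricting water entry.

One further XRD comparison is worthwhile:

1. Send us one cylinder sealed, and still damp if it has been stored wet, with its storage history, paste liquid, particle size and the original drying temperature. If both have already been dried, harden a fresh one for 72 hours.
2. We would gently grind and immediately scan undried material from the rim and core separately.
3. We would then dry a portion by your method and rescan it.

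If dittmarite appears only after drying, your material contains more struvite than the report suggests, and room temperature drying should solve it. If it is already present, especially in the core, limited water is the likely cause. For a glycerol paste with powder of only a few microns, try a coarser one, around 10 to 15 µm, though some dittmarite will probably remain. Thinner specimens may help too.

The 44% farringtonite is unreacted starting powder, which is common in these cements, and finer milling is unlikely to reduce it in a glycerol paste. Keep the second cylinder in water for another week or two so we can check whether conversion continues.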